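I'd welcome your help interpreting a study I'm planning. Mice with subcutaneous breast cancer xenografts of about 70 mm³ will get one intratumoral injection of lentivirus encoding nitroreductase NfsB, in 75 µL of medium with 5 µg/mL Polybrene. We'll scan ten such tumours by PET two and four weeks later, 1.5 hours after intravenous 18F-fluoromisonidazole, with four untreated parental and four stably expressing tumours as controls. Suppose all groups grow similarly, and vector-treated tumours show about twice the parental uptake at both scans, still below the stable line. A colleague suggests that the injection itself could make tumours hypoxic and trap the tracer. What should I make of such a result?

The scan responds to fluoromisonidazole that has been reduced and retained in living cells, plus free tracer that hasn't yet cleared. Mammalian enzymes trap it when oxygen is scarce, whereas NfsB can reduce nitro groups with oxygen present. PET can't distinguish those routes, so your colleague's mechanism is reasonable, particularly as 75 µL is about the volume of the tumour itself. The injection could raise pressure, tear small vessels and cause local hypoxia.

The question is whether that could double uptake weeks later. Excess fluid leaks out or is absorbed within hours to a day or so, and a needle track repairs over days. Polybrene at that concentration is a routine culture dose, and the vector doesn't replicate. By two weeks, and certainly four, much of the tumour will be new tissue with new vessels. If no gene had been delivered, I'd expect uptake near parental levels, or an early excess that faded. Injury severe enough to sustain a doubling would probably also disturb growth, and any dead tissue would not trap the tracer. You see similar growth and the same excess at both scans.

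Ordinary hypoxia also varies between tumours, especially with size, but similar growth removes the main reason for a systematic difference between your groups. Meanwhile, the stable line shows that NfsB can raise the signal in this model, and an integrating vector reaching only some cells predicts just this sort of persistent, intermediate uptake.

I'd read the result as good evidence of successful transduction with functional NfsB expression lasting at least four weeks. Injection-induced hypoxia is an unlikely explanation. Staining the final tumours for NfsB and a hypoxia marker such as CAIX would confirm the reading, and a control-vector group would address the objection directly. Just don't convert the uptake ratio into a percentage of cells transduced, since tracer delivery and expression per cell also affect it.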